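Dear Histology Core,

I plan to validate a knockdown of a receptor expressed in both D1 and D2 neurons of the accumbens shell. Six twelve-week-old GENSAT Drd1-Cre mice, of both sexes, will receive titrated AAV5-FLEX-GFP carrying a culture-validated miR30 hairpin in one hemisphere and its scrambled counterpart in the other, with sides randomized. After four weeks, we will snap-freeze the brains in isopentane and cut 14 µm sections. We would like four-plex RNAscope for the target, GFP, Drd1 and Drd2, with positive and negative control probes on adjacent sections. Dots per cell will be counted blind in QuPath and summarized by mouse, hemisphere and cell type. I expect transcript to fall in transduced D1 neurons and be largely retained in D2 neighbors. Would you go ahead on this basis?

Snap-freezing unfixed brain usually leaves native GFP fluorescence weak and poorly localized, so I first considered whether you could still identify transduced cells. Because you detect GFP by its transcript, that loss does not matter, and any fluorescence surviving fixation, ethanol and protease should be faint beside the amplified signal. Your adjacent control sections cover RNA quality and background.

The vector also supplies DNA that probes can bind. AAV genomes can give nuclear GFP puncta without recombination, including in D2 neurons. However, productive expression at four weeks should fill the soma with signal, which is normally easy to distinguish from a few nuclear dots. You also assign cell type independently with Drd1 and Drd2, so stray puncta would not turn a D2 neuron into a D1 neuron.

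The hairpin could burden microRNA processing, and the virus or GFP could stress neurons enough to lower transcripts generally. A titrated dose and a miR30 backbone make this less likely, while the scrambled hemisphere shares the surgery, capsid and reporter. Spread across the midline is conceivable from the medial shell, but should be limited with titrated injections and would tend to shrink the difference.

Finally, Cre-independent leak or cells expressing both markers could produce some apparent knockdown among D2 neurons. Your four channels let you examine that directly. Overlapping cells in 14 µm sections will cause some dots to be misassigned, and nuclear transcripts may escape the hairpin, but both should blunt a substantial knockdown only modestly. Counting by cell type also prevents the retained D2 signal from masking the D1 loss, as it could in homogenized tissue.

I would go ahead as planned. I am fairly confident that the remaining risks are small and that this design can show whether the transcript falls selectively in transduced D1 neurons.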